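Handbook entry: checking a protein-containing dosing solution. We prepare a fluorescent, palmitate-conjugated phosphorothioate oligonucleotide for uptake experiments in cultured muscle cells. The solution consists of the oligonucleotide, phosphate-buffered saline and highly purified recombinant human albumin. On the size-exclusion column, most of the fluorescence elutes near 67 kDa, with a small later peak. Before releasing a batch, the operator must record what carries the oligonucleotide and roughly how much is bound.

The usual approach is to assign the 67 kDa peak to albumin, and its flaw is that elution position cannot distinguish proteins of similar size. That matters in plasma or serum, where histidine-rich glycoprotein binds the phosphorothioate backbone tightly and can elute in the same window. Here, purified recombinant albumin is the only protein present. Nothing else can account for a bound peak of that size, so go ahead with the usual assignment.

1. Run the oligonucleotide alone in the same buffer and at the same concentration. This locates unbound material and shows whether the later peak is free probe.

2. Run the albumin alone, recording absorbance at 280 nm and fluorescence. This locates the monomer and any dimer, and gives the background to subtract.

3. Incubate the complete solution at the temperature of use, then run it under the same conditions. Fluorescence that has moved from the free position to the albumin position is albumin-bound oligonucleotide. Expect the complex to elute slightly ahead of albumin alone, because the oligonucleotide adds bulk.

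4. Subtract the background and divide the bound peak area by the total area. Check that binding does not change the dye's brightness, and correct for it if it does, since the calculation assumes that signal tracks amount.

5. Compare the recovered signal with what you injected, because material stuck to the column can distort the ratio. Bear in mind that rapidly dissociating complexes can come apart during the run, so the column may understate binding in the tube.

6. Record albumin as the carrier, enter the bound fraction, and release the batch if it meets your usual specification. This solution needs no survey of other carriers and no depletion experiment.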